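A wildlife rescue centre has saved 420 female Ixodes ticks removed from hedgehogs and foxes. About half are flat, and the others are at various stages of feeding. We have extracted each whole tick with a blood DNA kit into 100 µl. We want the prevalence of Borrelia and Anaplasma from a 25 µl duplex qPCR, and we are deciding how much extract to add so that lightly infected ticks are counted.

Each microlitre of extract delivers both target and whatever else survived purification, so the volume affects detection in two ways.

1. Consider the target. With N copies in an eluate of volume V, testing a total volume v captures at least one copy with probability 1 − exp(−Nv/V). Taken alone, this favours 10 µl.

2. Add inhibition. Ticks removed from hosts can yield inhibitory extracts even when flat and kit-purified, for reasons unknown. The effect is usually all or nothing, so represent it as a fraction f of extracts that fail. Assuming failure is unrelated to infection, apparent prevalence is roughly true prevalence × (1 − f) × [1 − exp(−Nv/V)]. Each target has its own f, so amplification of one does not clear the other.

3. Compare the losses. At 100 copies per 100 µl, one 2 µl well detects at best 86%, and duplicates detect 98%. Loading 10 µl gains only about two points over those duplicates, while it may silence a target in tens of percent of extracts. Start with 2 µl of undiluted extract in duplicate, and add replicates if lighter infections matter.

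4. Measure f directly, since normal Cq values in working wells cannot reveal it. Take 40–50 negative extracts spanning both hosts and every feeding stage. Unfed ticks cannot stand in for them. Spike the master mix with 10,000 copies of each target per reaction, and test each extract at 2, 5 and 10 µl beside a spike-only control. Check Cq, and count outright failures per target.

5. Bound f. The chance of no failures in n extracts is (1 − f)^n. Setting this to 0.05 gives an upper limit of about 3/n, or 6% for 50 extracts. Accept only a volume with no failures, going lower if necessary.

6. Retest any negatives from larger volumes before calculating prevalence. Do not correct with the measured f, because choosing negatives enriches for inhibition.

The evidence is limited and labs disagree, so let step 4 decide for your own chemistry.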